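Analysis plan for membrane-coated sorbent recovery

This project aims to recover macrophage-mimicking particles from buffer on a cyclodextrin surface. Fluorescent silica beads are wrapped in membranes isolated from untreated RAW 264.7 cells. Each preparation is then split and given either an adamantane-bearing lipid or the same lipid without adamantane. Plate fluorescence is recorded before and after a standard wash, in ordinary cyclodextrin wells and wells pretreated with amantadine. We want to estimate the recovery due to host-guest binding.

The primary analysis will compare tagged with untagged beads. Such a comparison can overstate recognition in live macrophages, where adamantane labeling itself raises activation markers, F-actin and adhesion. Here, the tag is added to isolated membranes on silica, and no living cell ever encounters it. Activation cannot contribute, so soluble-tag cultures, sugar controls and a lipopolysaccharide benchmark are unnecessary.

We will subtract blank-well fluorescence from every reading and define recovery as the signal after washing divided by the signal before washing. A bead dilution series will confirm that readings lie within the linear range. Bead input, lipid loading and wash conditions will be matched between arms.

Within each membrane preparation, we will average replicate wells and calculate tagged recovery minus untagged recovery. We will report the mean of these paired differences and its 95% confidence interval across independent preparations. The same calculation will be applied to amantadine-treated wells. A much smaller difference there will support host-guest binding, although some capture may remain because the blocker binds reversibly.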